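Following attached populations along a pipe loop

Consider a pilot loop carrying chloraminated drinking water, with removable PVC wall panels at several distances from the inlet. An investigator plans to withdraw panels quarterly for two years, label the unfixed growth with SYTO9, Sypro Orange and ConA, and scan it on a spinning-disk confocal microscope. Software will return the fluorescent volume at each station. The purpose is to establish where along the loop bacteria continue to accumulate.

Accumulation should be judged from cell counts and ATP taken from the same panels as the images. At high biomass, fluorescent volume can fail to reflect large populations, and big clusters can resemble empty shells. A station may thus seem stable while it gains cells. The pattern is known from PVC in one chloraminated supply and should be checked for in a new loop or on a different microscope.

Its cause remains open. Dark interiors could arise from limited dye penetration, attenuated light or true voids. Matrix, which supplies most of the signal, may also trail the cells. The following procedure detects increases in any of these cases.

1. Cut each panel in two and measure the colonised areas.
2. Stain and scan one piece, viewing the largest clusters in vertical section. Omit the lowest slices that fluoresce on sterile PVC stained in the same way.
3. Place the other piece in 50 mL of filtered, dechlorinated tap water and sonicate for 3 minutes.
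4. Scrape its surface and rinse with 10 mL. Sonicate the scraper for 1 minute in a further 5 mL, and merge all three liquids.
5. Determine total and intact cells by flow cytometry, and measure intracellular ATP. Convert each to an amount per area, remembering that lysis, incomplete dispersal and extracellular DNA can introduce bias.

Where clusters look hollow, test them before interpreting volume. Image two stained pieces, then expose one to more concentrated dye for longer than the customary 10–20 minutes while the other rests in buffer. Rinse well and revisit the same clusters at fixed, unsaturated settings, comparing core-to-rim brightness in each channel at equal depth.

Brightening confined to the restained piece shows that staining was incomplete, without excluding matrix lag. The stronger protocol is then the first remedy to try, with confirmation that cores fill. Persistent darkness leaves the cause unresolved, and volume is reported both with and without interiors.

In either event, list a station as accumulating bacteria when its counts and ATP rise over time.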